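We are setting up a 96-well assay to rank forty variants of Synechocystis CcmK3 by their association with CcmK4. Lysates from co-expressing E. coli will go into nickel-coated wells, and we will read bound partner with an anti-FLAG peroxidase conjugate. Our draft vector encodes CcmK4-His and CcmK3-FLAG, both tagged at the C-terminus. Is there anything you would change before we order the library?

Move His to the N-terminus of CcmK4, and leave FLAG on the C-terminus of CcmK3. C-terminally tagged CcmK4 appears to be proteolysed, and same-end tags weaken the partner signal. Your plate captures the same complexes as resin does, so the draft design would probably squeeze all forty variants toward background. Because this advice comes from qualitative blots, check the wild-type pair in your wells first, beside co-expressed His-tagged and FLAG-tagged CcmK4, and verify intact bait on a gel. For any untested pair, compare all four tag-position combinations that way before ordering variants.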